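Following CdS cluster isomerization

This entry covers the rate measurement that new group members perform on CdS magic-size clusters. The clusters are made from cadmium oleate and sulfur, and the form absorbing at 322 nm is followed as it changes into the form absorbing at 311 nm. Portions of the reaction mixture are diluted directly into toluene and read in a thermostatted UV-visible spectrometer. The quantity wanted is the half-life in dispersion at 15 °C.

Use the standard oleate preparation. Oleate clusters can partly become ordinary quantum dots when they are purified, which is why phenylacetate is preferred for structural work on powders. Here the mixture goes straight into a cuvette, with no precipitation, washing or drying, so there is no reason to change ligands.

1. Combine cadmium oleate and elemental sulfur at a 4:1 ratio, with 30 mmol/kg sulfur in octadecene. Heat under nitrogen at 180 °C for 20 minutes. Stop on time, because further heating can nucleate dots.

2. Incubate at 60 °C until the 322 nm absorption stops growing. This keeps continued cluster formation from complicating the rate.

3. Bring toluene to 15 °C in a stoppered quartz cuvette and record a blank. Temperature alone switches the isomer, so the holder must be stable before you begin. Keep alcohols out, since they can favor the 311 nm form.

4. Add enough reaction mixture to give an absorbance below about 1, mix and start the clock. A small addition limits the temperature disturbance and keeps the response linear.

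5. Inspect the first scan. A peak about 10 nm wide, without extra absorption at longer wavelengths, indicates a suitable starting sample.

6. Record full spectra every few minutes at first, then space them to suit the rate. The half-life may be anywhere from half an hour to a couple of days, so continue until the spectrum settles.

7. Subtract the final absorbance at 322 nm from each reading, and find when this difference falls to half its initial value. The subtraction removes the constant contribution from product and background.

8. Repeat with a fresh portion, and report the solvent and temperature with your result. These clusters do not behave alike in every laboratory, so confirm the rate for each batch yourself.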